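A microbiologist would naturally assume that averaging spectra from single bacteria gives a cleaner view of an antibiotic's effect. Apparently it can erase the effect instead. At borderline doses, cells change in opposite directions or not at all, so a susceptible culture can pass for resistant.

Psychologists risk something similar when they time responses after swapping a learned sequence for a new one. People soon adapt, and the later trials probably water down the early slowing. My note on both is that one summary of unlike parts understates the part that changes.

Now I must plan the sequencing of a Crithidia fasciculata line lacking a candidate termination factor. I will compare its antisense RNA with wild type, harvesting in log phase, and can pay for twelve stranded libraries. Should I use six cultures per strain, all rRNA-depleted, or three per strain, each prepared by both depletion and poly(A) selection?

The first design blends tailed and untailed RNA, so whichever stays constant will damp the other's response. Tailed antisense might correspond to the reacting bacteria or the early trials, though I'd expect dilution here, without cancellation. Extra cultures would only refine a misleadingly small ratio.

In bloodstream Trypanosoma brucei, depletion catches the broad antisense increase from losing histone H4v, while it takes poly(A) selection to catch the local peaks from losing the DNA base J. Depletion's 10–100 times greater background is probably responsible for that miss. Crithidia may differ, and the second design lets me check. I'll split three samples per strain, compare wild-type antisense between preparations, and map mutant-to-wild-type ratios for each preparation separately.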